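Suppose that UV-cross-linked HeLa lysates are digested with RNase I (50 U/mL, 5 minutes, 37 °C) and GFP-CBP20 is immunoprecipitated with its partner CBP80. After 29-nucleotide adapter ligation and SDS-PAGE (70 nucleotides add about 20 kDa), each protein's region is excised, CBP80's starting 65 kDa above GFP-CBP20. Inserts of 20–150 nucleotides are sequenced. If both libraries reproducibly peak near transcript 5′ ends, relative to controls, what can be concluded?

Both CBP20 and CBP80 contact RNA near transcript 5′ ends, as expected for the cap-binding complex.

Could CBP20 carrying long RNA have migrated into the CBP80 region and supplied that signal? The longest sequenced insert plus adapter is 179 nucleotides, adding roughly 51 kDa, which falls short of the 65 kDa gap. Reaching that region would require an insert of about 200 nucleotides. RNase digestion makes such fragments scarce, and because CBP20 cross-links at the capped end, their cDNAs would be nearly full length and outside the sequenced range. The CBP80 library can therefore be attributed to CBP80's own contacts with cap-proximal RNA.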